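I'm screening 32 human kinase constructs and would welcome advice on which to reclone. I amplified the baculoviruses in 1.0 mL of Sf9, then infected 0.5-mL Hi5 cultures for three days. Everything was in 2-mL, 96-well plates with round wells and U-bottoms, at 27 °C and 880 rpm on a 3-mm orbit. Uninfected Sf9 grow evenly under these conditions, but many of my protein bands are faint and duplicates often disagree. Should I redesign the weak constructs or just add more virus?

Recloning now could discard perfectly good constructs, because your shaker is running about 300 rpm too slowly. Below roughly 1,200 rpm in these plates, Hi5 tend to collect at the bottom. Sf9 do the same after infection makes them swell, which your uninfected wells cannot show. Your stocks are therefore suspect too, and adding more virus will not keep cells suspended.

First, check a running plate of Hi5 and swollen Sf9. Stop it, look straight away for sediment, and count cells from the top of the liquid before and after pipetting to resuspend. More cells afterward confirms settling.

Next, remake the stocks and repeat expression with every stage at 1,200 rpm. Resist turning it down for fear of shear. Use breathable seals and about 70% humidity, and keep each stage within about four days. Repeat the settling check and include flask controls for titer and yield, since this setting comes from one lab and I cannot say how much you will gain.

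If a fluorescent marker still shows weakly infected wells, amplify those stocks again. Redesign only constructs that stay poor when well suspended and well infected.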